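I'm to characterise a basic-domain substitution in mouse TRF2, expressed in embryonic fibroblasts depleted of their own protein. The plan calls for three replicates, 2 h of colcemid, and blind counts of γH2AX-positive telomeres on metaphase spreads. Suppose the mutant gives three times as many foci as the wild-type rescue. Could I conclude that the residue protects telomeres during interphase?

I'd be looking at one stage to learn about the stage before it, trusting that nothing new happens in between. That trust rests on a delay measured in normal cells. Whenever an experiment alters something that helps set such a delay, fresh signal can arrive early and pass for old.

My delay is the roughly four hours of arrest that telomeres normally withstand, and the thing I'm altering is TRF2. In human fibroblasts, a single substitution at Ser62 can apparently shorten it. Mouse cells don't reproduce every human allele's behaviour, so here it's only a suspicion. But if it holds, I'd be crediting the residue with an interphase job on the strength of mitotic damage.

So the spreads alone can't date these foci, and I need to score untreated interphase nuclei too, about 45 per line per replicate. Knockdown alone must raise their counts, and wild-type rescue must lower them, or a negative result means nothing. Then I'll take mutant minus rescue separately for nuclei and spreads. An excess in both would allow at least partial inheritance. An excess confined to spreads would point to accelerated mitotic deprotection.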